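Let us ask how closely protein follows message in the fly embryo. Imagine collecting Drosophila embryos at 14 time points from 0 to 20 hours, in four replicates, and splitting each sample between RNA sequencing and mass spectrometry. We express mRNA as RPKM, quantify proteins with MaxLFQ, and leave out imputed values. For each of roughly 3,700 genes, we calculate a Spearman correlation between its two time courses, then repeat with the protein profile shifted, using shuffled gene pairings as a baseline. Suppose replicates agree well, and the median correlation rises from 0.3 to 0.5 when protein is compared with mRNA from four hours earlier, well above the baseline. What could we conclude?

Let's first look at what our measurements assume. MaxLFQ was developed for comparing broadly similar proteomes, and it relies on shared peptides and a large background of proteins that change little. Does an embryo provide that? It consumes yolk and builds tissues, but it is a closed system that retains ribosomes, chaperones and metabolic enzymes throughout, and neighbouring stages overlap heavily. Some normalisation drift is plausible, and RPKM likewise measures a share of a changing pool. However, drift shared across genes would also affect our shuffled pairs. Provided we shift those identically, using the same time points, it is a poor explanation for correct pairs doing much better.

Could the choice of protein algorithm set the correlation? That would matter more if we were ranking different proteins, whose peptides respond differently in the instrument. Here we follow each protein against itself, so a constant response factor disappears, and even ratio compression preserves ranks. To create our result, the algorithm would have to reorder time points for many proteins so that each resembled its own earlier mRNA. Changing algorithms might move the median slightly, but it is unlikely to invent that pattern.

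Now let's draw a pulse of mRNA. Protein accumulates as long as synthesis exceeds loss, so it can keep rising after the message peaks and persist after it falls. A delay of hours is just what we would expect from that behaviour.

We can therefore conclude that, among the genes measured, protein tracks its own message moderately well and typically with a delay, so simultaneous comparisons understate the relationship. Four hours is a rough summary across genes, reflecting accumulation and turnover, and individual lags will vary. The remaining mismatch need not all be active regulation, since maternal stores and long protein lifetimes also produce it.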